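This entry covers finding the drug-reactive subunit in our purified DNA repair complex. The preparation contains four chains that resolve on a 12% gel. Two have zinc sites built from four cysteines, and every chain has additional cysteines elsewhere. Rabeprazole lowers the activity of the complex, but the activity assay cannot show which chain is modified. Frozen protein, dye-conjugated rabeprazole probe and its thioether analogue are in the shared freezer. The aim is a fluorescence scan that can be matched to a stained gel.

The essential rule is that N-ethylmaleimide (NEM) must be in the tube by the time the probe arrives. The probe is held by a disulfide, and uncapped thiols can detach it or pass it between chains. Labelling first and quenching later can therefore highlight the wrong band.

1. Thaw the complex on ice and bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5. Exclude reductants, which cleave the adduct, and chelators, which may disturb the zinc.
2. Combine 10 µL of complex with 10 µL of freshly made 40 mM NEM in that buffer. This caps accessible thiols, while coordination to zinc largely protects the site's cysteines.
3. Wait 10 minutes at room temperature. Do not extend this, because the protection is only partial.
4. Add 10 µL of 3 µM probe without washing, giving 1 µM probe and about 13 mM NEM. The site still reacts, apparently because the probe is both activated and captured at the metal. The remaining NEM catches ligands exposed if zinc then leaves.
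5. After 2.5 minutes, add non-reducing sample buffer and load promptly. A short reaction leaves little time for exchange.
6. Scan the gel, then stain it to match the fluorescence to a chain.
7. Include controls with the thioether analogue, with reduction after labelling, and with 2.5 mM EDTA plus 1% SDS. These test activation, the disulfide linkage and the need for an intact site, respectively, and each should be blank. Neither NEM nor a chelator alone serves this purpose.

How much capping helps different complexes is unknown. On first use, try 0, 1, 10 and 50 mM NEM and adopt the least that gives a sharp, selective band. Do not calculate occupancy from this recipe, because so much NEM can destroy some sites. Pretreatment is also unsuitable for targets that are free cysteines or readily alkylated zinc sites.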